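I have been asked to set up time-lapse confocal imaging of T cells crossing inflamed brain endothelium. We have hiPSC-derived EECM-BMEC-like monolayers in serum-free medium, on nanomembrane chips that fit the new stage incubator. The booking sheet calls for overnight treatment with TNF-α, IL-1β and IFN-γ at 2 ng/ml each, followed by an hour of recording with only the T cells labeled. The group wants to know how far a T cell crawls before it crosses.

With only the T cells labeled, I could film them dropping through bare membrane and call it diapedesis. That is likely at this dose. These monolayers can lose cells overnight at just 50 to 100 pg/ml of each cytokine, and about 25 pg/ml disrupts most barriers. Our sheet asks for 2,000 pg/ml.

Before using microscope time, I will treat spare chips apically with 0, 1, 10, 25, 50 and 100 pg/ml each for 16 to 20 hours. I will scan every living membrane from edge to edge in phase contrast, noting whether any gaps exceed one cell. Then I will check lucifer yellow permeability, since a continuous sheet can still leak, and compare ICAM-1 and nuclear counts with same-day controls.

I want raised ICAM-1 with coverage preserved, which I expect near 10 pg/ml. That estimate rests on one line and one platform, so my pilot decides, and adding flow would mean repeating it. Crawling distances will only count where there is endothelium to crawl on.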